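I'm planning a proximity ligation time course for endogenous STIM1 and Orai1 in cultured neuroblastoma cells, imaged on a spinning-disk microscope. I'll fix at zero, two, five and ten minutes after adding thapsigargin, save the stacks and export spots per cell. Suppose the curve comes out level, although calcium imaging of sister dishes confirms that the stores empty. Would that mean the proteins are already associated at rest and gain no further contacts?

Most people would first add time points, looking for a missed peak. Reopen your stacks before doing that. Store depletion can make STIM1–Orai1 spots larger without detectably making them more numerous, so a level curve does not establish constant association. Counts can also climb, and labs get different results for unknown reasons, so test your own setup.

Run a pilot with resting cells, depleted cells and single-antibody controls stained together, ideally on three independent occasions. Match amplification times and avoid saturated pixels. Extract each cell's spot count, spot intensity and mean spot area, which is total spot area divided by count. One threshold per experiment, without watershed splitting or tight size limits, is a reasonable though unvalidated start.

Adopt whichever measure most reproducibly separates resting from depleted cells as the primary readout for the time course, and report all three. If none moves, check the stimulus, antibodies and saturation. If area rises reproducibly and withstands small threshold changes, conclude that proximity increased, even with a level count.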